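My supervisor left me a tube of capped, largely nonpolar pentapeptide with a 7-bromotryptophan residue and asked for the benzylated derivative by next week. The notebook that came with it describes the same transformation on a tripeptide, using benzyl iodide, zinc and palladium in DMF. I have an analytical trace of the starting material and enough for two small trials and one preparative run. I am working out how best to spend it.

Both trials should go on solvent. The tripeptide procedure relies on a substrate that dissolves in DMF, and mine may not. Poor dissolution in this Negishi chemistry goes with little product and much debromination, which I cannot count on fixing by warming.

One trial will use 3:2 DMF/DMSO and the other 3:1, both anhydrous and argon-degassed. The DMSO brings the peptide into solution, while keeping DMF in the majority should give better coupling than DMSO alone. I will note how well each dissolves, although a little solid at 3:1 need not spell failure.

Everything else stays matched. I will use 4.4 equivalents of acid-activated, vacuum-dried zinc, 10 mol% Pd(amphos)2Cl2 and six equivalents of benzyl iodide, stirring briskly under argon at 40 °C for up to two days.

The preparative run gets whichever mixture shows more product and less debrominated peptide by LC-MS at 220 nm. These ratios come from limited experience with the 6-bromo isomer, and the 7-bromo position is less reactive, so I should budget for a lower yield.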